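Whatever is nominally off or dead may retain a little activity, and a responsive system can enlarge it.

In mouse lineage tracing, a genetic switch should permanently mark mammary cells only when doxycycline is given. Pregnancy can produce marked clones without the drug, probably through promoter leak, exaggerating apparent conversion between cell types.

In soil microbiology, irradiation should leave nothing alive. Yet resistant cells can persist in dry soil and may multiply once it is wetted, so their colonies get credited to an added strain.

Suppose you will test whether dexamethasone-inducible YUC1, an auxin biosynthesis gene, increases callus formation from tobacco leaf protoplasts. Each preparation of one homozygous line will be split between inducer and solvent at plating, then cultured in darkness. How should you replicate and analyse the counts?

The control again depends on an unverified shutdown, so residual activity could lift it.

| Case | Assumed zero | Magnifier |
|---|---|---|
| Mouse | No doxycycline | Inherited mark |
| Soil | Irradiated | Regrowth |
| Tobacco | Solvent only | Auxin sensitivity |

A raised control would shrink the apparent benefit however often you replicated. Estradiol-inducible YUC1 can leak enough to promote callus in Arabidopsis; in tobacco, this needs checking.

Include wild type in three independent isolations, treating isolation as a block. Compare genotypes at each dose, including zero, and correct for multiple tests. RT-qPCR on uninduced cultures should reveal any leak. Later induction can work better in Arabidopsis, so find when your cells first divide, and test induction just beforehand as well as at plating.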